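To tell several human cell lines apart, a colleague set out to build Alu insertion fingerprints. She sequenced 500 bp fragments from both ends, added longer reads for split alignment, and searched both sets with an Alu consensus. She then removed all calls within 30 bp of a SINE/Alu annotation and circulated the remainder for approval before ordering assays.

The list needs refiltering. Her selection overlooks 7SL RNA copies, which share ancestry with Alu and attract false calls. She should clear all candidates within 200 bp of features named 7SLRNA.

Her 30 bp buffer also underestimates how far mates reach into existing Alus. Calls backed solely by pairs need roughly a fragment length, here 500 bp or a little above. Those backed by long, uniquely placed split reads should bypass that buffer, because fragment size cannot mislead them. Both cutoffs are lightly tested, so she should look for pileups just beyond them.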